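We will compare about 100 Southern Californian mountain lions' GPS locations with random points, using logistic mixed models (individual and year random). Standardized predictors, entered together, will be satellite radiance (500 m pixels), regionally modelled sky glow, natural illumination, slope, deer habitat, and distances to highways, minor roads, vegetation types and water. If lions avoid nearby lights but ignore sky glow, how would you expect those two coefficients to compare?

Radiance, sky glow and road proximity all track urban development, and entering them together means that each coefficient depends on the variation that predictor does not share with the others. If they were nearly interchangeable, the two light estimates could become unstable and trade off against each other.

They vary on quite different scales, however. Radiance can change sharply between adjacent 500 m pixels at the edge of a town. Sky glow accumulates scattered light from tens of kilometres around and changes smoothly, so an unlit canyon beside Los Angeles can have dark ground under a bright sky. Roads also cross both lit suburbs and unlit mountains. About 100 lions ranging across this region should encounter plenty of these contrasting combinations.

Correlation on its own widens uncertainty without systematically transferring one predictor's effect to another. As a rough illustration, a correlation of 0.7 between two predictors increases their standard errors by about 40%, which a dataset of this size should tolerate. Separation would become seriously difficult with near-redundancy, which routine variance inflation factors would reveal and this geography makes unlikely.

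I would therefore expect a clearly negative radiance coefficient and a sky glow coefficient near zero, with an interval that probably includes zero. Since the predictors are standardized, their magnitudes can be compared per standard deviation, and radiance should be distinctly the larger. Any apparent avoidance of sky glow when fitted alone should largely disappear once nearby light is included.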